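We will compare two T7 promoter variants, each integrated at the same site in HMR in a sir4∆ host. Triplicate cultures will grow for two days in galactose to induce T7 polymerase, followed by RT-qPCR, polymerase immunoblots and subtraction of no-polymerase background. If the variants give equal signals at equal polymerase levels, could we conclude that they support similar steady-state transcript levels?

Comments: A single harvest long after induction raises the question of whether an early difference has been worn down. That happens with silenced HMR, which represses T7 polymerase about 200-fold two hours after a shift from raffinose, but only about 2.5-fold in continuous galactose.

This escape requires a silenced promoter to begin with. Both variants are in sir4∆ cells, which cannot assemble silent chromatin at HMR, so neither has any such protection to lose. The proposed conclusion would stand, within the precision of the replicates.

1. Grow the cultures in galactose as drafted.
2. Harvest once, at matched densities.
3. Normalise, subtract background, and report the ratio between variants with its confidence interval.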